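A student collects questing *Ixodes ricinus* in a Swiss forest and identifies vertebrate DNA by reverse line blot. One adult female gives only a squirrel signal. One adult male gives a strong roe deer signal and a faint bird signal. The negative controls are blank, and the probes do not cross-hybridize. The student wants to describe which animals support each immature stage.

**1. Did the female feed on a squirrel as a nymph?**

The blot cannot tell us. Larval host DNA can last through two molts and be picked up about as often as nymphal host DNA. Since assays frequently miss meals, her only signal could be the older one. Record "squirrel, larval or nymphal meal, stage unresolved."

**2. Should the male's faint bird signal be discarded?**

No. He has fed twice, and with clean controls and specific probes, both signals may reflect real meals. Keep both, without using their intensity or the usual habits of ticks to put them in order. A third host would call for investigating contamination or interrupted feeding.

**3. What would let the student separate the stages?**

Questing nymphs reveal larval hosts because they have had just one meal. Nymphal hosts need independent evidence, such as nymphs removed from forest animals. The student should also rear adults on two distinguishable bloods and blot them, because the evidence for lingering larval DNA is modest and laboratories report conflicting results.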